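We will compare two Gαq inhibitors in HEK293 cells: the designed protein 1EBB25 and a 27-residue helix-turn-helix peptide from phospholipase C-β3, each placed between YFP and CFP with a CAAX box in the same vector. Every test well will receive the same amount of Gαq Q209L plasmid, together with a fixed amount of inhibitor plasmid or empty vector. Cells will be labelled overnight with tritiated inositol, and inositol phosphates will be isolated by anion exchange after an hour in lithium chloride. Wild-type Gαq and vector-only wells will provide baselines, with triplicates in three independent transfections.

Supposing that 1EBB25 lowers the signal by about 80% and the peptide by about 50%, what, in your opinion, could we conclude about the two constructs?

If this comparison gave a wrong answer despite normal baselines, the likeliest unseen step would be the conversion of plasmid into protein, since equal DNA does not guarantee equal expression.

One possibility is that the inhibitor plasmids lower Gαq production by competing for expression machinery. Empty vector makes no comparable protein, so this could inflate both percentages somewhat. Erasing the difference between 20% and 50% residual signal, however, would require roughly 2.5-fold less Gαq in the 1EBB25 wells, assuming a proportional response, and more if the response saturates. With the same vector, dose and fluorescent partners, such unequal competition is unlikely.

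Alternatively, the peptide fusion might accumulate poorly. In a rough binding model, 80% versus 50% inhibition corresponds to a fourfold difference in concentration relative to inhibitory constant. Abundance would need to differ by about that much to explain the whole gap. Both inserts sit between the same stable proteins and share a membrane anchor, so a modest difference is plausible, but a fourfold deficit for the smaller construct is not the expectation. A YFP reading and a Gαq blot from parallel wells would check both possibilities.

The reasonable conclusion is that both constructs suppress Gαq-driven signalling, and that the 1EBB25 construct is the more effective at this plasmid dose, leaving about 20% of the signal against 50%. Better competition for Gαq is the likeliest explanation, although these single-dose percentages do not measure relative affinity or maximal inhibition.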